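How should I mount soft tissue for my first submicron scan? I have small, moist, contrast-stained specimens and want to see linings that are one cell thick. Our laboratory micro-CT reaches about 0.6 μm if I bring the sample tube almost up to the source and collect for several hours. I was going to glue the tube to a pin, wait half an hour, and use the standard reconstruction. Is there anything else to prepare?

Several hours almost touching the source means your tissue will be receiving radiant heat throughout. That can blur and buckle thin linings. Your half-hour wait won't remove the heat, and software alignment won't reverse the buckling, so shield the tube with reflective Mylar, which absorbs few X-rays.

Set the specimen in just-melted cocoa butter in a plastic straw around 4 mm across. When it is firm, cover the specimen's level with a few snug turns of film, fixed outside the view, and make sure it clears the source at every angle. Let it equilibrate, then compare same-angle projections several minutes apart. If they shift, add turns or increase the distance.

Don't worry about the butter's crystals. It appears smooth at this resolution, so try simple thresholding, although strongly phase-sensitive imaging could behave differently.

Support for the wrap is limited to one laboratory's qualitative experience, so try a spare with it and then without it. Verify the linings histologically, and get confocal images beforehand if dimensions matter, because preparation can shrink tissue.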